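Complementation is meant to prove that a missing gene caused a bacterial defect. You restore the gene and induce it with sugar. Unfortunately, the sugar can sometimes repair the trait itself, so comparing induced with uninduced cells flatters the gene.

Chemists face this when feeding acid and base into a well to switch a surfactant. Vortices appear even without surfactant, possibly from buoyancy. In each case, omitting the whole treatment removes too much to identify the cause.

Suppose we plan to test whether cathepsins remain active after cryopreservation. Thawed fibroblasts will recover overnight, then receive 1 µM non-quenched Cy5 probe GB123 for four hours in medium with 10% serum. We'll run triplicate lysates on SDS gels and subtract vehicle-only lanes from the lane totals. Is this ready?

Our blank also omits everything at once, so incidental effects will pass as specific ones. Dye and scaffold accompany the warhead as sugar accompanies induction, or feeds the surfactant. Even inactive cultures could appear active.

In fact, GB123 labels serum albumin without its warhead, and the signal inexplicably survives SDS-PAGE. Expect a strong band near 66 kDa with the inactive amide GB125 too, though only a weak one with quenched GB119.

So before running, add 1 µM GB125 and a one-hour pretreatment with 50 µM JPM-OEt. Replace lane totals with individual 24–35 kDa bands, accepting those that the inhibitor suppresses and GB125 cannot label.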